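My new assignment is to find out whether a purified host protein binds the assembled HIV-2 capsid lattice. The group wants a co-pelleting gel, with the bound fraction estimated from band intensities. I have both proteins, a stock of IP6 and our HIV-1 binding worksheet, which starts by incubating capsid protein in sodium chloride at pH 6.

First I must build the lattice in glutamate. HIV-2 capsid protein generally stays unassembled in NaCl, even at 3 M with IP6, so an empty pellet could masquerade as failure to bind. I will incubate 200 µM protein with 1 M potassium glutamate, 1 mM IP6 and 50 mM HEPES for an hour at 37 °C, expecting turbidity within minutes. I want pH 7.0 for cones and tubes, as acid favors spheres. Experience elsewhere is mixed, so I will check both salts by pelleting and microscopy before adding the host protein.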